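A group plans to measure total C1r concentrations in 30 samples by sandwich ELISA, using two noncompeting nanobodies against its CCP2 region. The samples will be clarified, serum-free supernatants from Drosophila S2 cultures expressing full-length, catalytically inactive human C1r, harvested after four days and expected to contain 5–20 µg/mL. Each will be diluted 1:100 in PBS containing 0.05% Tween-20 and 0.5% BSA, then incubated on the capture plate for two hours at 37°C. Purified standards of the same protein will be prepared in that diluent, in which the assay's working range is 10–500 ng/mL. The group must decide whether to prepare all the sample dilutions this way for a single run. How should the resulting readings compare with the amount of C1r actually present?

We can start with whether the dilution puts us in range. The low end is 5,000/100 = 50 ng/mL and the high end is 20,000/100 = 200 ng/mL. Both sit comfortably within 10–500 ng/mL, so we have room for error in the expected yield and no reason to expect saturation or a hook effect.

Could the samples present C1r differently from the standards? In plasma we would worry about C1q, C1s and C1 inhibitor masking epitopes, but serum-free insect cultures supply none of them. The inactive enzyme also cannot activate itself or form the usual covalent complex with a serpin.

We should consider self-association, since C1r dimerises and some of its interactions depend on calcium. However, samples and standards contain the same protein and spend two hours at 37°C in essentially the same diluent, so any effect on binding should be shared. Because the nanobodies do not compete, we also don't need a dimer to form a sandwich.

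What about the spent medium? Its acidity, salts and host proteins could matter neat, but we are carrying only 1% into a buffer containing BSA and detergent, and clarification has removed the debris.

Both nanobodies recognise CCP2, so we would also count a clipped molecule that retained that region. That would matter if we wanted intact protein only, but we are measuring total C1r, and nothing here suggests extensive degradation.

We should therefore prepare all 30 samples at 1:100 and run them as planned. We can be quite confident that the readings, multiplied by 100, will match the concentrations actually present within ordinary ELISA error.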